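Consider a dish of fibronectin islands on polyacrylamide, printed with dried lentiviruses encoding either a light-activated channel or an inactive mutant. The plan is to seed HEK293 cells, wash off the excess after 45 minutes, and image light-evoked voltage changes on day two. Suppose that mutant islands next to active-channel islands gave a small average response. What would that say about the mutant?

Most people would first read this as residual activity. But for equally bright cells, an island's mean is (1 − f)M + fA, where M and A are the mutant and active responses and f is the fraction expressing the neighbour's channel. Even M = 0 leaves fA, and rinsing before seeding or after attachment raises f. Repeat without either rinse: seed directly, allow 30 minutes at room temperature, and incubate in the same medium. A few stray cells can remain, so exclude unusually bright or discordant sub-regions, then judge the mutant from what is left.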